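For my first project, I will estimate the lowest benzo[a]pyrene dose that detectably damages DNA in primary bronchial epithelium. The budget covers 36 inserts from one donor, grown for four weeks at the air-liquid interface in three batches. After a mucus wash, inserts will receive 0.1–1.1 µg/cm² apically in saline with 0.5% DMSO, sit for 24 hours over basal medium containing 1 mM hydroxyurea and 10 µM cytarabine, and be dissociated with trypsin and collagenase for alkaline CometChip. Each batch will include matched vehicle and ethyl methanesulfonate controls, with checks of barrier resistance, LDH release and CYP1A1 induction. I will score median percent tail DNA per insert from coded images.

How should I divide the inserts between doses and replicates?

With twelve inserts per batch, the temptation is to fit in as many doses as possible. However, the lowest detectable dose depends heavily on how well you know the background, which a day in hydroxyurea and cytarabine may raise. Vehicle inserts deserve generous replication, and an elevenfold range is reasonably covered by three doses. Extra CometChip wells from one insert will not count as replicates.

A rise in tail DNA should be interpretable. A small rise could still be lost if the inhibitors have already damaged the controls. Were these concentrations chosen for differentiated tissue, or would less trap enough repair with lower background? Nothing in your plan establishes that, and theory will not supply the right amount. It has been found by trial that this mixture suits monolayers but tends to raise vehicle damage at the air-liquid interface, for unknown reasons. About 0.25 mM hydroxyurea with 2.5 µM cytarabine usually leaves more room, though support across donors is thin.

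I would devote the first batch to settling this. Compare full, half and quarter strength, each with two vehicle inserts and two at 0.57 µg/cm². Keep the strength that gives the clearest response with normal LDH and resistance, and vehicle tail DNA near 20%.

Then divide each remaining batch into three vehicle inserts, one ethyl methanesulfonate control, and duplicates at 0.1, 0.25, 0.57 and 1.1 µg/cm². Analyse with batch as a block and report an approximate limit for this donor.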